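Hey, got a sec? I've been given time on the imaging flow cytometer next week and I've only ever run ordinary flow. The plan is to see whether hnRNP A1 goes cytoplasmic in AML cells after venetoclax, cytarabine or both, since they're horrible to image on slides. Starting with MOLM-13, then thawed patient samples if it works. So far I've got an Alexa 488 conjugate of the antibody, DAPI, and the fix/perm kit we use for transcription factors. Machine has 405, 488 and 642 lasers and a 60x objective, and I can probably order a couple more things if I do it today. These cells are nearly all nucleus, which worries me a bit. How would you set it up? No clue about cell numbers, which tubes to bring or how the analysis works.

Yes, that thin rim of cytoplasm is workable at 60x. Today, order an Alexa 647 cleaved caspase-3 antibody and a fixable near-infrared viability dye, checking your channels with the facility. Apoptosis itself can redistribute hnRNP A1, so you need to separate out dying cells. Also get a PE antibody to a similar nuclear protein to co-stain under every treatment, since selective and nonspecific release can look alike. Try hnRNP C, which doesn't normally shuttle.

Try 10 to 50 nM venetoclax and 0.5 µM cytarabine for 4 and 16 hours. Bring vehicle, each drug, both, both plus 20 µM Q-VD-OPh to test caspase dependence, and a positive control (0.5 M sorbitol, two hours). Add unstained and single-color tubes, using dying cells for the death markers.

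Start with two million cells per tube. Stain for viability, fix, permeabilize and add antibodies, then resuspend in 50 µl. Titrate both hnRNP antibodies and DAPI (try 0.2 µg/ml) this week. Collect 10,000 focused singlets at low speed without saturating pixels, and run compensation tubes with brightfield and side scatter off.

In IDEAS, run the Nuclear Localization wizard on live, caspase-negative cells with intact nuclei. Median Similarity between hnRNP A1 and DAPI falls as the protein exits. If sorbitol doesn't shift it, try 4% formaldehyde followed by 0.1% Triton. Score hnRNP C too, judging each treatment separately. If only A1 moves, that's selective relative to C. If both move, it isn't specific to A1, even if Q-VD-OPh blocks it.

For patient samples, thaw with DNase, rest for two hours, double the cell input and add CD45 to gate blasts.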